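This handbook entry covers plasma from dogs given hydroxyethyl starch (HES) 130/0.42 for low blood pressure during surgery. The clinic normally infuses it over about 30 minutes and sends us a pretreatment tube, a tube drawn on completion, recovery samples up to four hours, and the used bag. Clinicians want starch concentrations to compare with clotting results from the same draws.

1. Take samples and bag standards through hot alkali, ethanol precipitation, acid hydrolysis and neutralization together, so that their recoveries are comparable.
2. Assay each hydrolysate with both o-toluidine and the enzymatic glucose reagent. The enzyme overlooks substituted glucose and underestimates HES once circulating polymer is more substituted than the standards.
3. Treat the completion tube as already altered, because breakdown and clearance proceed while the drip runs. In pigs, most of the substitution increase precedes this draw, leaving o-toluidine about 15–30% higher from then through four hours. Never use this tube to match the assays.
4. Confirm agreement in ice-cold pretreatment plasma spiked from the bag and digested immediately, since that polymer still matches the calibrator.
5. Release o-toluidine concentrations for all draws, or the clotting results will be paired with understated exposures, even at the peak.
6. Record substitution as 1 − (unsubstituted glucose/total glucose) for the bag and each tube. Assess the initial step and later change separately, because the size and timing in dogs may differ from those in pigs.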